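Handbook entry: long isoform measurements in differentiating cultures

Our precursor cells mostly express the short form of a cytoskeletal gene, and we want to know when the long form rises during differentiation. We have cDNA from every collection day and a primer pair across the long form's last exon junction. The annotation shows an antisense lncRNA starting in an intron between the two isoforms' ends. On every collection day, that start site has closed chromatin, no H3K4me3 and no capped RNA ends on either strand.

1. Consider whether anything starts inside the gene. An active antisense promoter can also make a sense RNA that splices onto the host's final exons, which forces you to put the forward primer upstream of it. Here the promoter is silent throughout the time course.
2. Use the existing last-junction pair, because the short form lacks that junction and this promoter supplies no competing RNA.
3. Check efficiency and include no-RT controls to catch ordinary assay faults.
4. Normalize to stable reference genes to correct for input, and report the change from day zero as long isoform expression.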